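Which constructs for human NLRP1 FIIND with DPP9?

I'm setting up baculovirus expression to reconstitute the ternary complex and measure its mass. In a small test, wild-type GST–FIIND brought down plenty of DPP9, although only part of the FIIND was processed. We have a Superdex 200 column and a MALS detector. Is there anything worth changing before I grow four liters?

**Best answer**

Most people would coexpress those two and count on autocleavage to generate free UPA, but ZU5 and UPA remain one very stable particle after cleavage. Release in cells requires degradation of NLRP1's N-terminal portion, so improving processing won't help. You get a weak FIIND–DPP9 pair that looks fine on beads and a preparative column, then falls apart on its way to the MALS detector.

The essential change is giving UPA its own construct. Use three viruses: DPP9, cleavable GST–FIIND (1064–1376), and SUMO–UPA with no linker before residue 1213. The insect cells remove SUMO for you. I'd also use M1184V FIIND, since wild type works but makes largely uncleaved oligomers too.

Purify on glutathione resin, cut off GST, and gel-filter, avoiding the void and oligomers. Reinject at 0.5–1 mg/ml and fit the two halves of the expected double peak independently. You want about 250–265 kDa in the earlier half.

Results elsewhere have been mixed, so include a culture lacking SUMO–UPA before scaling up. It should give only about 200 kDa, the DPP9 dimer.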